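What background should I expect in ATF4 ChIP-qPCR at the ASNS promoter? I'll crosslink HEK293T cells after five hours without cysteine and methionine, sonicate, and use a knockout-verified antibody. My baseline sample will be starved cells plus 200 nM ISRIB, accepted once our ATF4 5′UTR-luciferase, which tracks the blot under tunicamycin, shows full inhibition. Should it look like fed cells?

Best answer: People will ask about antibody specificity, but your knockout verification covers that.

I'd look at the acceptance test, which assumes that a relationship seen under one stress holds under all of them. An engineered sensor copies only a piece of its target's control, so changing the stress can pull them apart.

Your ChIP pulls down real ATF4, whatever luciferase says. Enrichment could well exceed the fed level, and subtracting it as background would erase true binding.

Under cysteine/methionine starvation, expect ISRIB to leave some induced ATF4 even with the reporter fully inhibited. The reporter responds weakly there, which probably helps to conceal the remainder. How much promoter binding results is something you'll have to measure. At the time of crosslinking, blot and read luciferase from sister dishes that are fed, starved or given tunicamycin, each with and without ISRIB. Make fed cells your baseline, and label the starved ISRIB sample with the inhibition shown by its blot.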